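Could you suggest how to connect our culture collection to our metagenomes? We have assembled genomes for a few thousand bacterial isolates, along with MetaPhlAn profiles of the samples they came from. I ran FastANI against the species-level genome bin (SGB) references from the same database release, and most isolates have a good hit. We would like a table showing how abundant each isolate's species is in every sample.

First find out what MetaPhlAn calls your isolates. It detects marker genes, so an entire bin can appear under a different SGB from its FastANI match, even within one release.

Take a few random genomes from every bin, however strong the matches, plus all that failed your identity cutoff. Simulate reads from each separately and profile them exactly as you did the metagenomes. Keep agreeing labels, and relabel bins whose tested members all receive the same alternative. In mixed bins, profile everyone and decide individually. Give the failures their MetaPhlAn labels, exclude anything still unassigned, and then join.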